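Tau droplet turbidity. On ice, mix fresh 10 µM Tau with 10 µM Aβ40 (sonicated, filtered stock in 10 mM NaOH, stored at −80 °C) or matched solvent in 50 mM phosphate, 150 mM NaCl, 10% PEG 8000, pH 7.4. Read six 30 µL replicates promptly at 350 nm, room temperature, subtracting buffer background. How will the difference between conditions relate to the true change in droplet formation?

Suppose the Aβ40 wells read higher, the replicates agree and the blanks are clean, yet Tau droplet formation has not changed. Working backwards, the extra scattering would have to come from something that neither the solvent control nor the buffer blank contains.

Aβ40 particles are the obvious candidate, since PEG and neutralisation both favour aggregation. However, 10 µM Aβ40 is only about 0.04 mg/mL, against roughly 0.46 mg/mL for full-length Tau. To rival the scattering from micron-sized droplets, much of that peptide would have to form large particles within minutes. Filtered, alkaline stock mixed on ice should start with few seeds, and Aβ40 at this concentration usually takes hours or longer to aggregate without agitation. Monomers and small oligomers scatter negligibly. An Aβ40-only well would confirm this, but a substantial contribution is unlikely in a prompt reading.

Alternatively, Aβ40 might change droplet size without changing the amount of condensed Tau. Scattering depends on size as well as number, so this could account for a small difference and prevents an exact conversion into droplet mass. Prompt readings at matched times after leaving the ice limit differences from fusion and settling, making a large, misleading shift less likely.

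The background-subtracted difference should therefore follow the true change in direction and give a rough indication of its size. Higher turbidity with Aβ40 indicates more droplet formation, and lower turbidity indicates less, with little inflation from free Aβ40 aggregates. The result should be reported as relative turbidity, since a doubling need not mean twice as much condensed Tau.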